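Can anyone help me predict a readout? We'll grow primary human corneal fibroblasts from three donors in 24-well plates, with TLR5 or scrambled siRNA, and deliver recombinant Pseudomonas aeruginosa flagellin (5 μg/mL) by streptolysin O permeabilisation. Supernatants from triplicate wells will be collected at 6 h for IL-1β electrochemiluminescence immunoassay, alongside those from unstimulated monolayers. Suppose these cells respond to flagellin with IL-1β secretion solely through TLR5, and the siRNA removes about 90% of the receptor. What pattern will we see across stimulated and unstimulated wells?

Your stimulated wells differ from the unstimulated monolayers in both flagellin and streptolysin O, so the pores deserve a look first. They can cause potassium efflux, activate stress signalling and let cytosolic proteins escape. To mimic your response, though, they would have to release an amount of IL-1β comparable to that induced by flagellin. Resting fibroblasts hold very little pro-IL-1β, so there is little to process or leak until something induces it, and brief permeabilisation should be a much weaker inducer than this dose of flagellin. The pores may help release IL-1β made after TLR5 signalling, but that signal would still depend on TLR5. Both siRNA groups also get the same permeabilisation.

The other question is how a 90% loss of receptor translates into output. Your dose is probably saturating, and it reaches surface TLR5 from the medium whether or not it also enters the cytosol. Because signalling is amplified, the remaining receptors, or a minority of poorly transfected cells, could give more than a tenth of the response. Hiding the knockdown altogether would need a very large receptor reserve, which is unlikely in these cells. Cytosolic flagellin sensing is excluded as an independent route by your assumption.

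I would expect low or undetectable IL-1β in unstimulated wells with either siRNA, a clear rise in stimulated scrambled wells, and a much smaller rise in stimulated TLR5-knockdown wells, probably still somewhat above baseline. Absolute concentrations may be modest and differ between donors, but the order should hold. Include streptolysin O-only wells for each siRNA, which I expect to sit near baseline, so that you can measure the delivery background. A residual signal after knockdown would not in itself indicate a second receptor.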